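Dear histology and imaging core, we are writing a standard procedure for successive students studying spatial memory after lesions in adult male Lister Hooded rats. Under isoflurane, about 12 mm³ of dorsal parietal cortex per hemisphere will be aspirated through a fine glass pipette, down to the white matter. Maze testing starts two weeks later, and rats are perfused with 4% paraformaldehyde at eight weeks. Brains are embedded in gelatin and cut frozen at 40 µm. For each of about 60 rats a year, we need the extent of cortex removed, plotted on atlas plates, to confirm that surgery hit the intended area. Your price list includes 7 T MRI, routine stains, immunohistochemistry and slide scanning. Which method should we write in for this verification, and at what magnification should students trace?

The method needs to show where cortex is missing. Aspiration removes tissue outright, so the boundary is a cavity edge with a narrow scar. NeuN or GFAP immunohistochemistry would help with an excitotoxic lesion, where tissue can remain after its neurons die, but would add little to this decision. A Nissl stain shows the gap, the surviving layers and the underlying white matter and hippocampus.

The survival time deserves a check. Very early examination brings blood and swelling, while long survival gives clean margins but allows the cavity to narrow and deeper structures to bulge into it. Some distortion is plausible at eight weeks, which would matter for an absolute cavity volume. The requirement here is position on atlas plates, and surviving landmarks can still provide that. MRI would show the brain before processing, but at eight weeks it would show the same remodelling with poorer laminar detail. Gelatin already supports the margins during cutting, and a healed edge can usually be distinguished from a fresh tear, so scanning 60 rats a year by MRI is hard to justify.

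Higher magnification sharpens the edge but removes the landmarks from view and slows tracing, while too little hides thin remnants of cortex. Assuming a cortical thickness of 1.5 mm, a 12 mm³ lesion covers about 8 mm², or roughly 3 mm across. That is well within reach of low power, and the uncertainty in matching a section to a plate will exceed the optical error. Section spacing similarly trades labour against missed ends, and every sixth section, at 240 µm intervals, gives about a dozen levels through such a lesion.

The procedure should specify cresyl violet on every sixth coronal section, digitised by brightfield slide scanning. Students should trace at the equivalent of a 2× objective, about 20× through eyepieces, with the whole section available for reference, and plot the missing cortex on the matching atlas plates. Confidence is high that this routine method is sufficient.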